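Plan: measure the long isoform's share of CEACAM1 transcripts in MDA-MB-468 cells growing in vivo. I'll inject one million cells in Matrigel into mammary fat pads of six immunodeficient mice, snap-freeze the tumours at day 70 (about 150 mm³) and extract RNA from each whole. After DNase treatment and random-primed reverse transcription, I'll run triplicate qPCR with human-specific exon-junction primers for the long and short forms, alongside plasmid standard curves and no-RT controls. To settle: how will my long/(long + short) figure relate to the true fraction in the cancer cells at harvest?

The long and short forms differ by inclusion of exon 7, so each junction primer pair counts one splice product. Plasmid standards convert Cq values to copies and account for differences in amplification efficiency. Both forms come from the same cDNA, and random priming copies these neighbouring sequences about equally, so RNA input and reverse transcription yield largely cancel in the fraction.

A whole tumour also contains mouse vessels and myeloid cells, which express their own Ceacam1, including the long form. To inflate my figure, those transcripts would have to amplify with my primers. The mouse and human sequences have diverged substantially and both pairs are human-specific, so host RNA only dilutes the two human targets equally. If half the RNA were mouse, both Cq values would rise by about one cycle and the fraction would stay the same.

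My figure should therefore match the true long-form fraction in the cancer cells at harvest, within ordinary qPCR error. As a rough guide, a 0.2-cycle error between the assays moves a fraction near 50% by three to four percentage points. It is an average over all the human CEACAM1 transcripts in the tumour, so cells expressing more count for more.

I'll average the triplicates, read copies from each standard curve, calculate long/(long + short) for each tumour, and report the mean and spread of the six values.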